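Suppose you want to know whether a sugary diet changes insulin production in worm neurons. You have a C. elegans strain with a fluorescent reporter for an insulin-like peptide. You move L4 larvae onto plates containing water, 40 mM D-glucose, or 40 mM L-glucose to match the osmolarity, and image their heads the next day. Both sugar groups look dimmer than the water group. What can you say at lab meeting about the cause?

A response to glucose can appear with either mirror image of the sugar. L-glucose is not metabolized, but it has the same chemical reactivity and can be biologically active. Call your result osmotic, and you may be throwing away a real glucose effect. For now, the cause is unresolved.

You need equimolar sorbitol, a nonreducing sugar alcohol, in the experiment from the start. Run water (W), sorbitol (S), L-glucose (L) and D-glucose (D) together, and split the change in mean fluorescence:

D − W = (S − W) + (L − S) + (D − L).

If effects add, these terms estimate osmolarity, the nonosmotic action of both glucoses, and whatever is specific to D-glucose. Give each a confidence interval.

When all three solutes act alike, osmolarity is likely. When sorbitol stays near water and each glucose differs directly from sorbitol, the evidence favors glucose acting without being metabolized, although the mechanism remains unknown. Then repeat all four conditions on killed bacteria, since live ones can consume both D-glucose and sorbitol.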